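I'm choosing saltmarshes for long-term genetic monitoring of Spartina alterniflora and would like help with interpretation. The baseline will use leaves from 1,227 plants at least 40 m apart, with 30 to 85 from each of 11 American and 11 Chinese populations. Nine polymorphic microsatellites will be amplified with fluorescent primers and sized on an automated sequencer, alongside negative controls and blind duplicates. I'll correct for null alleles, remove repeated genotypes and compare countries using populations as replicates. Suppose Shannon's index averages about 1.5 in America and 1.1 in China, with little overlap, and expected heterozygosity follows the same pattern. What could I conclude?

The natural reading is that the Chinese populations are less diverse. Unequal sampling could distort that, since smaller samples miss rare alleles, but those alleles contribute little to Shannon's index. With around eight alleles per locus, sampling 30 plants instead of 85 lowers it by roughly 0.04. That is a tenth of your gap, even if all the smallest samples were Chinese. Expected heterozygosity is less sensitive still, and it agrees.

You could therefore conclude that the sampled Chinese populations have lower diversity at these markers, with about a third fewer effective alleles per locus (3.0 versus 4.5). That is consistent with a founder effect and gives you a sound monitoring baseline.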